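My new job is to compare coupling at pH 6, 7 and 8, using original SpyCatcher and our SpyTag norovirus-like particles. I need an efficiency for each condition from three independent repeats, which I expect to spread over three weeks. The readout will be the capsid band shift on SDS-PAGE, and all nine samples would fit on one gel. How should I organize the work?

The natural first move is to boil each set as it finishes and save everything for that one gel. But long storage in SDS after boiling makes these partners appear more completely coupled than they were. I am relying on bench experience here, since the claim does not come from published measurements, and it is reason enough to change my schedule. A bond formed in the storage box shifts the capsid band exactly as one formed at my test pH does, so I could not separate the two afterward.

To defend stored samples, I would need a stored reaction aliquot to match one run fresh. I would also need to boil the two partners apart, mix them, store them for the full three weeks under the same conditions, and see no conjugate. Two extra gels for the repeats are less trouble.

Each week, then, I will set up a gel before the reactions end and load all three pH samples directly after heating. I will divide conjugate signal by conjugate plus uncoupled capsid signal, and average the three fresh values for each pH.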